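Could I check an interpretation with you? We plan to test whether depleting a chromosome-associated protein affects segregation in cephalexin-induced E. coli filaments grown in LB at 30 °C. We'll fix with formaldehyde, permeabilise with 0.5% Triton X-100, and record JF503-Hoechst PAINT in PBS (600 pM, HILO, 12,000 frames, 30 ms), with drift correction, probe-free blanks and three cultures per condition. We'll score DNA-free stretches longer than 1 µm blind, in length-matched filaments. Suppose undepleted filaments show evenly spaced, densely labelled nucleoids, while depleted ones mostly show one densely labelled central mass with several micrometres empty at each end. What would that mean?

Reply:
An empty stretch in a PAINT image is a place where the probe did not bind, so the first question is whether DNA could be sitting there unseen. Patchy permeabilisation or too few frames can leave gaps, but your six-minute acquisition labels the central mass densely and reveals nucleoids all along the control filaments. A small probe that reaches the middle should reach the ends, and sparse sampling would give speckled nucleoids rather than several blank micrometres. Uneven HILO illumination or filament ends lifting out of focus would affect the controls as well.

Could the preparation have pushed the DNA together? Formaldehyde can alter fine nucleoid structure, but it is unlikely to gather separate chromosomes over such distances in one condition only. Cephalexin blocks septation while allowing replication and segregation to continue, as your evenly spaced controls would confirm. Length matching also removes the possibility that depleted cells merely have more room. I would believe that the ends really lack chromosomal DNA.

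The alternative that survives concerns how much DNA is in the middle. If depletion stalls replication while the cell keeps elongating, one or two chromosomes will remain near the centre with long empty arms on either side. If replication continues but the copies cannot separate, you get a similar outline containing many chromosomes. Either is plausible for a chromosome-associated protein. Dense labelling does not settle it, since localisation counts depend on probe access and on overlapping binding events as well as DNA content.

I would conclude with good confidence that depletion prevents the normal distribution of DNA along the filament, which is consistent with a segregation defect. Before assigning the protein a role in separating chromosomes, measure total DNA per length-matched filament with a quantitative stain in RNase-treated samples from the same cultures. Roughly normal content gathered into one mass would support failed segregation, while a large shortfall would make impaired replication the leading explanation for the pattern.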